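A hasty reader would conclude that a yeast mutant growing on a moderate dose of calcofluor has regained no wall chitin. The dye inhibits chitin-rich cells, but on rich medium it can miss partial restoration. Buffered synthetic medium exposes this, possibly because cells make more chitin there.

Similarly, an antibody stain that detects the protein LRRK2 in human immune cells can leave normal mouse cells looking like cells without the gene. Mouse cells probably just contain too little, since extra gene copies make it visible.

In both, conditions adequate for a strong response make a weaker one look absent.

**Worked case**

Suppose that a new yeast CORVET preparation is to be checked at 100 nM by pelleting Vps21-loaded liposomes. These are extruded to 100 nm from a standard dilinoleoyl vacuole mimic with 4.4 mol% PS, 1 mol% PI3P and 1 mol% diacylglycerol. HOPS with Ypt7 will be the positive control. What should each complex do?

One customary composition is judging two responders, and whichever needs more may stay at background. HOPS resembles the chitin-rich yeast and the human cells, and should tether well. CORVET resembles their overlooked counterparts and will tether poorly, so a sound preparation could be discarded. The control shows only that the assay works.

Unlike either parallel, this case is corrected by raising the limiting ingredient directly. Efficient CORVET tethering is known to require about 10 mol% PI3P. Lower PC from 46.6 to 37.6 mol% to make room, and include Rab-free liposomes to check specificity. Leave the remaining dilinoleoyl vacuole-mimic recipe intact, since high PI3P does not rescue a simple PC/PE mixture.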